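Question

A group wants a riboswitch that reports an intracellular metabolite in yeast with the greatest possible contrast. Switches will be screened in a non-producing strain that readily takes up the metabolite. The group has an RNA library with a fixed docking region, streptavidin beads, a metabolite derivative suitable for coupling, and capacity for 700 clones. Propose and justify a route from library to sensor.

Model answer

Endogenous metabolite might seem likely to spoil the ligand-free baseline, but the screening strain makes none.

The real difficulty is choosing a winner after one method of retrieval. When retrieval varies with sequence, the commonest product may simply be the easiest to retrieve. In plants with duplicated first exons, for example, changing a PCR primer can reverse which transcript dominates the clones, probably because their untranslated leaders differ.

Capture-SELEX, the natural choice here, likewise favours RNAs with an exposed docking region. Those that fold it away are lost, so the group could settle for less contrast than its library offers.

Because these lost aptamers can include the strongest switch, although not predictably, the group should run separate capture and column selections, for about seven and ten rounds respectively. Capture should supply moderate switches efficiently. Once its hits repeat, remaining capacity belongs to late column pools, whatever their medians. About 300 clones give a 95% chance of meeting a switch present at 1%. Outliers should then be retransformed.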